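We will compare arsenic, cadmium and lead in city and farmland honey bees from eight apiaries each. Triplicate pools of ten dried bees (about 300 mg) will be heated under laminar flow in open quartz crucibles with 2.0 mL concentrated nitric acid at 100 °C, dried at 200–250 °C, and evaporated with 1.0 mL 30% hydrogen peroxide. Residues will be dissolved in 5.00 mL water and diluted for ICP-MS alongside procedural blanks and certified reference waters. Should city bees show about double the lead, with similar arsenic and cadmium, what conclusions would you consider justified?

ICP-MS counts only what reaches the final solution, so evaporation losses could hide an element. At 250 °C or below in oxidising acid, however, lead and cadmium salts and arsenate are essentially involatile. Retention on quartz or in residue taken up with plain water is more plausible, and reference waters would not reveal it. Yet if true lead levels were equal, farmland recovery would have to be consistently half the city recovery to produce this result. That is unlikely for the same tissue treated identically, although absolute values could be low.

Argon chloride can mimic arsenic at mass 75, making groups look alike even with no arsenic present, and reagent blanks lack the bees' chloride. Evaporation with nitric acid expels much of that chloride, and routine collision-cell measurement should handle the remainder.

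Provided the readings exceed quantification limits and the pattern holds across apiaries, the justified conclusion is that these city bees carry about twice as much lead, with no detected difference in arsenic or cadmium. This describes whole-bee burden, including surface dust and gut contents, and indicates greater exposure without identifying its source or showing harm. Reporting absolute totals would additionally call for a digested biological reference material, with uptake in dilute nitric acid if recovery is low.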